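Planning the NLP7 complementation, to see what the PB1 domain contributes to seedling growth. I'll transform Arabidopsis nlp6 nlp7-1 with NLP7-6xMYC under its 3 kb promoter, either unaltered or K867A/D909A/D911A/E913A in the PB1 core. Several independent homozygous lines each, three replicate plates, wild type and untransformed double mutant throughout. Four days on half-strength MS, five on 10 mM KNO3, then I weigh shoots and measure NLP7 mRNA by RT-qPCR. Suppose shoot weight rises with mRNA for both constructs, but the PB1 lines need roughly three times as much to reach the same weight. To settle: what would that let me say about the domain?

Let's draw shoot weight against mRNA, with the mutant curve shifted threefold to the right, and ask what else could shift it. The half-strength MS supplies ammonium and nitrate before transfer, but every line gets that head start. The MYC tag sits near the PB1 domain, but both constructs carry it. Any residual nlp7-1 transcript will show up in our untransformed control.

Could the substitutions simply leave us with less protein? We would need roughly two-thirds less per transcript to explain the whole shift. These charged residues form the domain's two exposed docking faces, so alanines should break binding while sparing the fold, making gross misfolding unlikely. However, a protein that loses its partners can turn over faster. That would still be a contribution of the domain, but our mRNA measurement cannot distinguish it from weaker activity.

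We could therefore say that the PB1 interaction residues are needed for fully efficient growth promotion by NLP7, with the mutant about a third as effective per transcript, and that extra expression can compensate. We couldn't say that each molecule is threefold less active, or that the whole domain is dispensable. To separate abundance from activity, we would run an anti-MYC blot and replot weight against protein.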